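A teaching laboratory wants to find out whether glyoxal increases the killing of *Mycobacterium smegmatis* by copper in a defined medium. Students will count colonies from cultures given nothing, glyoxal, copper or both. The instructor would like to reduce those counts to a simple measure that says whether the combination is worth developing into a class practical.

A final colony count reflects a culture's whole treatment history, including the order of additions. Let t be the aldehyde's lead time, and let U, A, C and B be time-matched counts for untreated, aldehyde-only, copper-only and combined cultures.

Copper survival is C/U without aldehyde and B/A with it. Their ratio is R(t) = (B/A)/(C/U), which becomes B/C at a nontoxic dose. A value below one indicates sensitization.

Nothing forces R(0) to equal R(24). For *M. tuberculosis* H37Rv in Sauton medium, methylglyoxal gives R(0) below one, and para-hydroxybenzaldehyde gives R(24) below one. Informal experience puts the swapped value above one for methylglyoxal, and apparently for para-hydroxybenzaldehyde too. One lead time can thus miss a sensitizer.

Those schedules cannot be assumed for glyoxal in *M. smegmatis*, so measure both values. Divide one culture, add glyoxal 24 hours before or with partly lethal copper, and start copper simultaneously throughout. Repeat independently and report both ratios. If neither falls below one, verify that C is countable and vary dose and t. Otherwise, adopt either timing that reproducibly does.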